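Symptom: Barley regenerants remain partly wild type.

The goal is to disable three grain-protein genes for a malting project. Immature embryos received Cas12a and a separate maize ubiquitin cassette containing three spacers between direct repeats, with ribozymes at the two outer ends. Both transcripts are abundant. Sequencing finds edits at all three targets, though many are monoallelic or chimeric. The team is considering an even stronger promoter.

Try restructuring the guides first. Place a hammerhead before every crRNA and an HDV ribozyme after each, then assemble these units within the existing dedicated ubiquitin cassette. In rice, this pairing can approach complete biallelic editing, while relying on Cas12a to divide an end-flanked array can work poorly even with a strong promoter. Reports from different laboratories conflict, and cooler barley culture may behave differently. Test old and new constructs with matching spacers, using 30 or more lines apiece, and keep whichever yields more plants biallelic throughout.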